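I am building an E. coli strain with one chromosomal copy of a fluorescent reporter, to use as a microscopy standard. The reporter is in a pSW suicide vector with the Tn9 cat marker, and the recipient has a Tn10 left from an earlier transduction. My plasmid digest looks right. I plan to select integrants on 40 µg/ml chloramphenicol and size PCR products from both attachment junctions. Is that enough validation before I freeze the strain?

I would lower the dose and add a PCR across the cat promoter. With cat in single copy, chloramphenicol can select cells in which IS10, available here from Tn10, has moved to about 50 bp before the cat start codon. Its outward-facing promoters probably raise resistance. Such a clone contains an extra 1.3 kb, yet its reporter and both junctions can look perfect.

Here is the plan.

1. Select at about 10 µg/ml from the first plate, and use the same concentration in broth. Plate the unmodified recipient too, and go higher only as far as needed to stop it growing.
2. Save your input DNA and restreak as little as possible. Use a verified IS10-free recipient if the background is negotiable.
3. Make sure your digest separates reporter from backbone, using enzymes that leave IS10 uncut. An enlarged backbone, alone or beside the normal one, would mean that the input is already suspect.
4. Screen several integrants with primers spanning the cat promoter and the start of its coding sequence. Allow enough extension time for the designed product plus 1.3 kb. Sequence enlarged products, looking for IS10 with a 9 bp duplication at its ends.
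5. If you need to settle the maintenance dose, split a clean clone between 10 and 40 µg/ml and dilute 1:1000 daily for six days. Follow integrants by PCR. For the plasmid in its pir host, compare daily minipreps with the input and a stable control.
6. Freeze only unaffected clones, and return to one at the low dose if insertion appears later. Screen any reporter variant independently.

Do not omit step 4. Even with gentle selection, more than half of your integrants could carry IS10, so pick spare colonies. Information on dose is sparse, and your reporter may behave differently from the constructs known to be susceptible.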